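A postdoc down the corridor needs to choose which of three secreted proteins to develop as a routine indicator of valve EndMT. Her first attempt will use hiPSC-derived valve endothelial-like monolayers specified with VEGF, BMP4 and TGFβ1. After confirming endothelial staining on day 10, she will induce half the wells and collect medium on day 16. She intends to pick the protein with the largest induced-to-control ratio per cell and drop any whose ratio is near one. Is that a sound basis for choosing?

Her ranking depends on the controls still being endothelial when she collects their medium. Monolayers made with those three factors can pass on day 10, then lose PECAM1 and NFATC1 and become mesenchymal by day 16 without induction. A good indicator could then be abundant in both groups, and she would discard it.

Results vary between labs, so she should stain uninduced wells for PECAM1, NFATC1 and ACTA2 on collection day, alongside day-10 and induced samples. An established recipe that passed would be worth keeping.

As she is starting afresh, she should change the specification. She should make progenitors in E6, giving 25 ng/mL Wnt3a and 100 ng/mL BMP4 on day 0, then 20 ng/mL FGF2 and 50 ng/mL BMP4 on days 1–4. After replating on day 4, she should use E6 with 100 ng/mL VEGF alone and leave controls in it through day 16. This gives largely stable, inducible cells, with roughly 15% of controls ACTA2-positive, though stability beyond iLB C16bm-s16 cells on Matrigel is unsettled.

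My recommendation is to start with VEGF alone and rank the proteins using batches whose day-16 controls retain both endothelial markers.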